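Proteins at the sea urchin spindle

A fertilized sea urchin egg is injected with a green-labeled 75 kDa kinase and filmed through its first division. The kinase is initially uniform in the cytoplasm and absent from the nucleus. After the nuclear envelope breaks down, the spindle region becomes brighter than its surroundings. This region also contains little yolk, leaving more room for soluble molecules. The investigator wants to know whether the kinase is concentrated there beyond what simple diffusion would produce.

The answer requires a passive reference, chosen by chemistry before size. Size-matched dextran is customary, but in C. elegans embryos it accumulates in the spindle region after envelope breakdown, with similar timing across sizes. Polyethylene glycol (PEG) does not. Dividing by a reference enriched f-fold makes the answer f-fold too low, which can conceal modest enrichment entirely.

Begin with nonreactive, rhodamine-labeled PEG large enough to stay outside intact nuclei, taking 20–40 kDa as a first estimate. Evidence for the polymer difference is limited, and it may not carry over to open mitosis in sea urchins, so image the tracer alone. Its spindle-to-cytoplasm ratio should settle near one and agree with free GFP in separate eggs. If it accumulates, change the dye or polymer.

For each channel, divide mean spindle intensity, excluding centrosomes, by concurrent cytoplasmic intensity to obtain N. After PEG plateaus, calculate E = N_kinase/N_PEG. This correction is reasoned rather than validated, so report N too. An E above one indicates enrichment beyond passive entry, although it does not establish specific binding.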